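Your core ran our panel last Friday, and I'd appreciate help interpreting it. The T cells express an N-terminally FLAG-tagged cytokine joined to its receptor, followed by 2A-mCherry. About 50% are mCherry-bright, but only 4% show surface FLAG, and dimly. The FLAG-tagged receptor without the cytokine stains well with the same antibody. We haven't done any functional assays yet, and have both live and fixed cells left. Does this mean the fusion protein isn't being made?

No. Bright mCherry downstream of 2A means the fusion is very probably translated. Most likely it is retained inside or rapidly internalized, though the FLAG could be masked or clipped off.

Stain your live cells with antibodies against the cytokine and receptor, and permeabilize the fixed cells for FLAG, comparing with mCherry-negative and receptor-only cells. Surface cytokine without FLAG means a tag problem, so move it or add a spacer. FLAG only inside suggests retention or internalization, so try another signal peptide or a longer linker. If both are negative, blot for the receptor to look for cleavage or degradation.

Before redesigning, check the relevant phospho-STAT after a cytokine-free rest, and sustained function over several days, because these fusions can signal well with barely detectable surface staining. If function is poor, also try weaker-binding cytokine variants, each with a few linkers, since a tight binder may drive its own receptor's internalization and degradation.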